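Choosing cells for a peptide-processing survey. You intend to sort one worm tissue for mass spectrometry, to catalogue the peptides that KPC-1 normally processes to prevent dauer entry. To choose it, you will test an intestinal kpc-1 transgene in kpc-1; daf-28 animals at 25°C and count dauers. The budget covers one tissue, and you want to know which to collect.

**Likely trouble:** A successful rescue could direct the whole budget to the wrong cells. KPC-1 rescues this phenotype from either intestine or neurons. The related EGL-3 even rescues partly from a transgene aimed at muscle, where it is normally absent. The mechanism is unresolved.

**Check:** Broad rescue is known from one dauer assay, and results are mixed between labs. Test neuronal, intestinal and muscle constructs in your strain, verifying expression with co-transcribed reporters. Score two or three lines of each against siblings without the transgene. Count any construct that rescues as sufficient.

**First remedy to try:** Remove native KPC-1 from each candidate tissue in the daf-28 background, with single-copy rescue in parallel. More dauers after removal point to a normal source. This strategy has yet to be established for the assay, and overlapping sources may mask a loss. It also doesn't locate the cleavage itself.

**Decision:** Postpone sorting until removal supports a tissue. If none stands out, begin with whole-animal samples.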